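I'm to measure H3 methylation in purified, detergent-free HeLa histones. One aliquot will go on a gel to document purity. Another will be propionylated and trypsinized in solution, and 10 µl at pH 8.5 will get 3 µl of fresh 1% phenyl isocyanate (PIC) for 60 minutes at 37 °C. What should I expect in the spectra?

A modest dose of reagent makes me ask what else will be in the tube, since leftovers from sample preparation can keep a reaction from finishing. This recipe leaves gel-extracted peptides partly unlabeled, perhaps because carryover takes up PIC, and rare marks can fade from view. That is why those samples get a 5% stock for 90 minutes.

But nothing from my gel enters the reaction. The aliquot being labeled is a clean in-solution digest, exactly what the ordinary recipe was made for. I expect peptides predominantly in their labeled form, 119.0371 Da heavier and eluting later. I'll make the 1% stock in the hood, incubate for the hour, then acidify and desalt.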